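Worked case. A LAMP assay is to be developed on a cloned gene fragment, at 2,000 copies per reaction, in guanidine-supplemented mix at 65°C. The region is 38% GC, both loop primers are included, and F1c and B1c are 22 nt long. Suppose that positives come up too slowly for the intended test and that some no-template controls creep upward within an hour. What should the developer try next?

Begin with how each segment finds its partner. Some bind within the same chain, although their conventional length reflects binding between chains. Internal pairing has a head start, so it probably survives considerable shortening, and a shorter primer may spend less time misfolded or bound to its neighbours.

In this assay that description fits F1c and B1c. Treating the slow signal as weak binding, and lengthening them, could therefore worsen both faults.

Instead, remove bases from the 5′ ends of both. Stems of about 12-17 nt often improve speed, background or both, although the best length must be found by trial. Build four pairs with stem-only Tm values near 57, 52, 47 and 40°C. These usually correspond to 17, 15-16, 14 and 12 nt, but this AT-rich region may need extra bases. Keep the remaining primers unchanged and follow replicate positives and controls for 90 minutes. Class each pair by its worst control, from minimal signal through weak endpoint signal to amplification after, or before, 45 minutes. Carry forward the fastest pair in the cleanest class.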